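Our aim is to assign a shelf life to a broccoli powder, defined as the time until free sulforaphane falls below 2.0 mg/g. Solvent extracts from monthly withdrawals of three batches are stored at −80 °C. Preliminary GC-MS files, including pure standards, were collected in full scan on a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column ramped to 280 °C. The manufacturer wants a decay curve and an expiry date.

We will first exclude losses during measurement, which could distort the expiry date. Sulforaphane can form 3-butenyl isothiocyanate within a hot column, so we will search each standard's entire m/z 113 trace for a hump with that spectrum just ahead of sulforaphane. The product's normal early peak reveals only inlet damage.

Column loss is uncertain at this length, so we will also compare internal standard response ratios against elution at 150 °C. That reference run uses 1.5 mL/min helium, 60 °C for 1 minute, then 10 °C/min to 150 °C, held for 14 minutes or until elution finishes. Cleanout follows at 20 °C/min to 280 °C for 10 minutes. The inlet (225 °C, 20:1 split) and transfer line (270 °C) need no further cooling.

A hump or reduced ratio will trigger reanalysis of all extracts with the hold and fresh calibration. Standards must show no hump, with the product below 1% of the combined product and sulforaphane areas.

We will then regress log content on time, check the fit and set expiry where the lower 95% confidence bound reaches 2.0 mg/g.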